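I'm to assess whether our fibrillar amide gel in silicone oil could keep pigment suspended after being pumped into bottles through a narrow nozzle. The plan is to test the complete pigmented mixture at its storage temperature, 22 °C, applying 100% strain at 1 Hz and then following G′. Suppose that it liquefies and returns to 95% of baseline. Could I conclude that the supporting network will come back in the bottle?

The obvious objection is that pigment might alter the gel, but I'll be measuring with the pigment already in it.

What bothers me more is treating two disturbances as equivalent because both cause flow. Something can behave as a liquid while keeping much of its architecture. That remnant probably accounts for easy healing, and harsher handling may remove it.

For me, the harsher handling is the nozzle, where strain near the wall will greatly exceed 100%. My 95% could well be too hopeful, and I might approve a product whose pigment sinks in storage. Pumping isn't oscillation, so this remains a suspicion.

I could conclude only that it heals from 100%. G″ rising above G′ wouldn't tell me that I'd destroyed the network, and these gels can recover nearly everything at that amplitude but very little after several hundred percent. I'll run fresh portions at 100% and 700%, giving each three cycles of 10 minutes' breaking and 50 minutes at the same linear probe strain. I'll compare each with its starting G′, and measure some material straight from the nozzle to see whether 700% is severe enough.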